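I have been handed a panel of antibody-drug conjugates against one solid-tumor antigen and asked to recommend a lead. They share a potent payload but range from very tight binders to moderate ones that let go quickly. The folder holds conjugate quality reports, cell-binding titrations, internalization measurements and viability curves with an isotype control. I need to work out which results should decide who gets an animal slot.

I am tempted to require some advantage over isotype, but nonspecific killing can completely obscure a moderate binder that would do best in vivo. I will therefore admit every sound conjugate showing specific binding and internalization.

That advantage is not well established, so xenografts must decide. I need matched drug loading, equimolar doses, an isotype group and threefold dose decreases until candidates part ways. I will book six to seven weeks to catch regrowth and sample blood for at least three to catch late clearance. My lead must keep tumors down at low, tolerated doses.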